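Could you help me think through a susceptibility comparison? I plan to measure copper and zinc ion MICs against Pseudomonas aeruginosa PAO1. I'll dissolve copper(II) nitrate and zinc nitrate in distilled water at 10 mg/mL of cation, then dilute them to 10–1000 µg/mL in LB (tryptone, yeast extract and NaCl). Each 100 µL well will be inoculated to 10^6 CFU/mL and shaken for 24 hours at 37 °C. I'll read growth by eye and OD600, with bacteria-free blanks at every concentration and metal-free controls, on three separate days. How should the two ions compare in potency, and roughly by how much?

Expect broadly similar potency, with copper probably ahead by up to about twofold. As rough estimates, copper should inhibit at 250–500 µg/mL and zinc at 400–1000 µg/mL. Their atomic masses are nearly equal, so the ratio will be the same in molar terms.

Both MICs are high because LB's peptides and amino acids bind much of the metal, and PAO1 exports both ions efficiently, using CopA for copper and CzcCBA for zinc. Copper tends to be more damaging because it cycles between oxidation states and attacks iron-sulfur enzymes, although its tighter binding to the broth narrows the gap.

These salts also acidify LB, which raises the question of whether pH alone could stop growth. Near the expected endpoints, I would estimate a pH of roughly 5–6, where PAO1 still grows to obvious turbidity within 24 hours. The strongest copper wells may be more acidic, but they should already be above the MIC. Acidity is therefore unlikely to overturn the comparison, and your design should give usable MICs in LB, within about one doubling dilution of each other.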